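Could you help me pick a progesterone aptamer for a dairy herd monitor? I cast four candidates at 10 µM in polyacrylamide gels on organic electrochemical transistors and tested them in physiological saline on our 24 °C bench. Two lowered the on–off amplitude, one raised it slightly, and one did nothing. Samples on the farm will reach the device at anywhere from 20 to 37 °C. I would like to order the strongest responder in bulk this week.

Hold the order and retest all four at several temperatures. Warming can alter an aptamer's unbound shape, and hence how it refolds on binding. Its signal may vanish or reverse while it still binds, so your bench ranking may fail on the farm. Progesterone's neutrality does not rule out a response, because refolding can evidently change capacitance even in dilute, salty gels.

Make three gels per candidate, plus nonspecific DNA controls with matched loading and buffer. Hold them at 20, 25, 30, 35 and 37 °C. At each setting, wait for a stable blank amplitude ΔV₀, then add ascending progesterone concentrations, allowing 15 minutes each. Record R = ΔV − ΔV₀ with its sign. Where R clearly exceeds the controls, fit R = Rmax·c/(KD + c), with c the free concentration and KD an apparent value.

Add temperatures around any null, and check binding there by calorimetry. Order a candidate that stays strong with one sign throughout, or thermostat away from the null. The evidence comes from two cortisol aptamers, so yours may never reverse.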